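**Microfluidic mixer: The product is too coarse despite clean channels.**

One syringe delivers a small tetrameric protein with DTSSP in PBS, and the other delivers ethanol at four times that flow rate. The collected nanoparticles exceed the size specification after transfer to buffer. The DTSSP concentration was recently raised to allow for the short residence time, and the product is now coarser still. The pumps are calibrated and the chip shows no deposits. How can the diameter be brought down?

Take DTSSP out of both the feed and the collection vial. As in a stirred vessel, ethanol crowds the protein, and crosslinker present at that moment can promote growth, probably by tying together clusters that would otherwise separate. The reaction also continues beyond the outlet, so faster pumping does not end the exposure.

Run protein alone, at about 3 mg/mL, against ethanol at the existing ratio. Centrifuge the output for 15 minutes at 15,000 × g. Sonicate the pellet into a volume of PBS equal to the protein feed used, then fix with 5 mM DTSSP, stirring at 4 °C for one hour. After a 15-minute quench in 30 mM Tris, pH 7.4, recover the particles for 30 minutes at 20,000 × g and 4 °C, and sonicate into buffer.

These starting conditions come from stirred preparations of a single protein, so verify diameter and yield over repeated chip runs. Should the cores dissolve before fixation, return the minimum DTSSP that prevents this to the feed.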